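Dear colleague,

To measure how much sugar yeast needs merely to stay alive, researchers hold it in slow continuous culture and then bring growth almost to a halt. A longer hold can raise that requirement and reduce later survival, although the cultures all appear steady beforehand. The reason is unknown.

Something similarly unexplained happens to purified insulin-producing rat cells in serum-free culture. Glucocorticoids prompt them to divide if dosing starts within three days, but can fail if it starts near the end of the week. They remain alive throughout. With either system, apparently sound material has been changed by its wait.

That brings me to your proposal.

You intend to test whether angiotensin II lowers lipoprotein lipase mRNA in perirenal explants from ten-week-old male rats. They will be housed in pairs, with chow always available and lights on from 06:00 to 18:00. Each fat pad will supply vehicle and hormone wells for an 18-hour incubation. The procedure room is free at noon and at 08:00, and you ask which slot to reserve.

Your two slots give the tissue different pasts before the same assay, and cells do not necessarily reset on entering fresh medium. The rat's morning is your holding period, and the hormone is your delayed challenge. An unsuitable start could persuade you that an active hormone does nothing.

Do not borrow the remedy of starting sooner, though. This fat happens to respond when taken six or twelve hours after lights-on, and shows no detectable suppression when taken at lights-on or mid-dark, even from fed animals. The probable explanation is the abundance of phospholipase C β4, which relays the signal. Your 08:00 slot is untested and only two hours from an unresponsive time.

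Reserve noon. Keep food in the transport cages, since a twelve-hour fast also removes the response. Take the first rat at 12:00, dissect promptly, and let the others follow shortly afterward, recording each time.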